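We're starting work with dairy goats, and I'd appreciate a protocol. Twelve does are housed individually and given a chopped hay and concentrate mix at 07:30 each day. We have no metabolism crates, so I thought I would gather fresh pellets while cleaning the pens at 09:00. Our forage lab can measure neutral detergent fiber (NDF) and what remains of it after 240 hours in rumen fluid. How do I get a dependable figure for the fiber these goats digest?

Find out how the pellets change through the day before settling on 09:00. The fermentation residue, uNDF240h, is your indigestible marker, and its fecal concentration can cycle proportionally more than NDF does.

In cows given a dry mixed ration once each morning, fecal marker and calculated fiber digestibility tend to be lowest 0–4 hours after feeding and near their peak at about 12 hours. One sample at 8 hours, or a pair at 12 and 24, should come closer to the daily mean. Your cleaning round falls in that low window, and extra goats or days would preserve any such bias. The cow evidence is thin and may not transfer to goats, so treat those hours as candidates.

1. Choose several does adapted to the ration, and record feed delivery times.
2. For three days, collect fresh pellets every 2 hours around the clock. Take the 24-hour sample at the next delivery.
3. Sample the feed and weigh and sample refusals, since goats sort their food and you need the composition of what they ate.
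4. Dry and grind the pellets. Pool equal dry weights across days for each doe and hour, then combine equal portions of those pools into a full-day composite per doe.
5. Measure NDF and uNDF240h in all materials on a dry matter basis.
6. Calculate digestibility (%) as 100 × [1 − (diet marker / fecal marker) × (fecal NDF / diet NDF)], and plot it against hours since feeding.
7. Compare each doe's composite with her 15:30 result and with the average of her 19:30 and 07:30 results. If a shortcut's differences consistently share one sign, choose other times from your curve.
8. Apply the schedule that agrees best to all twelve does for three days. If none agrees, keep using full-day composites.

Report the collection hours, and state that accuracy against total fecal collection was not checked.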